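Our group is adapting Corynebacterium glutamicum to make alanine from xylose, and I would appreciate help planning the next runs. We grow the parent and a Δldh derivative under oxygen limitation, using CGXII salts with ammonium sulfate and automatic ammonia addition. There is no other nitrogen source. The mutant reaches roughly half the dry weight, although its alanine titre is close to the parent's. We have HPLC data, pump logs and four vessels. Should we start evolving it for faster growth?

Try urea before evolution. Your mutant already makes nearly twice as much alanine per biomass, and its growth may depend on the recipe. Lower acid output draws less ammonia, while urea supplies both nitrogen and CO2 independently of the pump. The mechanism is unproven, and a benefit for alanine on xylose needs testing.

1. Assign the four vessels to parent and mutant, each with and without 5 g/L filter-sterilised urea, then repeat the set. Retain the ammonium sulfate and have acid ready for an early pH rise.
2. Use identical stirring, airflow and volume. Track ammonia delivery, residual ammonium, organic acids and amino acids. Run the test even if ammonium looks plentiful.
3. Check whether growth and xylose uptake approach the parent's while alanine per dry biomass, sampled at a common time, stays higher.
4. If so, compare both strains in fed-batch with urea, choosing on titre, yield and volumetric productivity. Expect a smaller lead than the ratio suggests, and recheck succinate and acetate.

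Afterwards, try several oxygen supplies to find what suits alanine.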